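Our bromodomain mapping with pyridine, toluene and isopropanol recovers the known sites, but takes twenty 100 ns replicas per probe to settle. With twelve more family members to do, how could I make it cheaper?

I'd combine the three probes at about 0.25 M each and use hydrogen mass repartitioning with 4 fs steps, for up to a sixfold saving. Validate on your finished bromodomain first, since toluene can aggregate and diluting each probe slows its convergence.

- Subsample your existing runs to find when site rankings settle, usually well before free energies do. Try ten 40 ns replicas.
- Trim disordered tails and use a dodecahedral box with 12 Å padding, keeping the conserved pocket waters.
- Run batches of four, stopping when independent halves agree on the top sites after smoothing by about 1 Å.

If probe competition hides known sites, run toluene separately. If that is still too expensive, screen all twelve with FTMap and simulate only the most distinct pockets.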